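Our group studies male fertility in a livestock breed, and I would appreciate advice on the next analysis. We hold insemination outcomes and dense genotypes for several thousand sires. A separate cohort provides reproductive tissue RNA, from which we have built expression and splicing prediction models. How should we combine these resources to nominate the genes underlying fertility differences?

A quick run with default settings could wrongly suggest that few genes matter. Fertility alleles can be recessive, and additive testing may leave them below the threshold because it expects heterozygotes to be partly affected.

Alongside your 0/1/2 mixed model, fit one for each homozygote against the other two genotypes, provided its frequency exceeds 0.5%. Build one file holding each variant's more significant recessive result, with the sign inverted when the reference homozygote was tested.

If that file gives stronger peaks, use it, without a P value cutoff, as the GWAS input to S-PrediXcan and colocalization. Do not reject it because your models use dosage. An allele can act additively on RNA and recessively on fertility. Reserve the additive file for loci it describes better.

Nominate expression or splicing hits that survive their separate Bonferroni corrections and show coloc.abf PP.H4 above 0.8 at genome-wide significant peaks. Follow up with conditional scans and genotype plots. Supporting evidence is still narrow, so regard gene P values as approximate and check for inflation outside associated regions.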